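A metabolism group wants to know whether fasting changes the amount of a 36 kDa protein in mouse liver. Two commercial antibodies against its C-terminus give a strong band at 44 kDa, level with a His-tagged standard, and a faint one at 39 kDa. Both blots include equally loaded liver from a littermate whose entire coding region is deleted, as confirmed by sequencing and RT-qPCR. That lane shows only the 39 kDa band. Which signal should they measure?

Start from what produces a band. At any position on the membrane,

signal = target binding + off-target binding + background.

Antibodies against overlapping regions can share the second term, so their agreement cannot establish the first. A tag can also slow a standard until it runs level with an off-target. When those are the only clues, a strong upper band may be chosen while the real protein lies faintly below it.

Here, however, the verified deletion sets target binding to zero in the same tissue, with the same antibodies. Provided the other terms stay similar,

normal signal − knockout signal ≈ target signal.

At 44 kDa, this difference is the whole band. The 39 kDa band survives without the gene and is nonspecific. The obvious reading is therefore right, and further antibodies or constructs are unnecessary.

Measure the 44 kDa band within the linear range of detection. For each mouse, calculate

relative abundance = (band intensity − local background) / total protein signal in the lane.

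Then compare fed and fasted groups, treating each animal as one replicate.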